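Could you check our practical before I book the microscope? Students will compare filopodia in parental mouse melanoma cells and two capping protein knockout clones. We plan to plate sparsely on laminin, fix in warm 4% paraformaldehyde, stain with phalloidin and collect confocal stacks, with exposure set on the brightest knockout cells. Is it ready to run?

Saturation is the usual concern, since these knockouts can hold four to five times more filamentous actin, but your exposure setting covers that.

I also paused at the use of a single adhesive coating. Cells that grip and spread strongly can fail to show protrusions they would otherwise make, probably because their membrane becomes too taut. Capping protein knockout fibroblasts are a case in point: they build stress fibers and large adhesions on fibronectin, and reveal their numerous filopodia on bare glass or poly-L-lysine. With them, you would have to vary the surface.

That problem requires a pairing of cell and coating that actually suppresses the protrusions. Yours is melanoma cells on laminin, where the knockout is known to form abundant filopodia. Book the microscope, keep the one coating, and have the students count filopodia per cell as planned.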